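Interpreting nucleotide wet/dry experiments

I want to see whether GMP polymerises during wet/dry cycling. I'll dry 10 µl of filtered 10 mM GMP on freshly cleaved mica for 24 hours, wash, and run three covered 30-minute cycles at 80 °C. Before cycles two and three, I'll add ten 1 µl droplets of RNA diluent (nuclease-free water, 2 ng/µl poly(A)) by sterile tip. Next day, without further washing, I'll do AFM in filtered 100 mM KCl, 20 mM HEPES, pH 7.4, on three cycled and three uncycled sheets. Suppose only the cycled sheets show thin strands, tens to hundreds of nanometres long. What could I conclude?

Your rewetting liquid deserves a close look. RNA diluents containing poly(A) are made for assays such as RT-qPCR, where carrier RNA limits losses to plastic and goes unnoticed because detection is sequence-specific. AFM has no such selectivity, and poly(A) is itself a thin strand, typically tens to hundreds of nanometres long.

Is there enough to matter? Two additions of 10 µl at 2 ng/µl deposit 40 ng, on the cycled sheets only, with no wash afterwards. Assuming chains of a few hundred nucleotides spread over a square centimetre, that is roughly a thousand or more molecules per square micrometre. Even if only 1% stayed attached in your KCl buffer, you would see plenty, and these brief heating steps are unlikely to destroy them all. Stray material from air, water or handling could also accumulate, but should be minor beside this deliberate addition.

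GMP can also stack into noncovalent G-quartet filaments, which potassium stabilises. Bare uncycled sheets would count somewhat against that, although heating and rewetting could promote assembly, so shape alone cannot demonstrate covalent bonds.

You therefore couldn't conclude that GMP polymerised. The likeliest source of the strands is the poly(A) you added. Repeat with carrier-free nuclease-free water, and cycle GMP-free sheets alongside, some with water and some with the diluent. I expect the diluent alone to give strands. If strands still appear with GMP and pure water, and not in the water blanks, look for phosphodiester-linked G oligomers by LC-MS or end-labelling and denaturing gel electrophoresis before calling it polymerisation.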